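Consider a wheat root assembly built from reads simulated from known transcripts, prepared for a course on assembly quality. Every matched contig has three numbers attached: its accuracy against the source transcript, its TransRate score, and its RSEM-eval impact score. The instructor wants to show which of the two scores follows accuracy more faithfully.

Most people would first calculate one Spearman correlation per scorer. But accuracy derives from sequence, whereas scores derive from assigned reads. Longer contigs can capture the reads of contigs they contain, so accurate but redundant sequences sink to the bottom. These mismatched ranks can depress the two correlations unequally, enough to swap their order.

It follows that two comparisons are needed. Correlate over all matched contigs, then repeat after excluding those bottom-scored by either tool. Report both, because the exclusion depends on the scores, and declare a winner only when they agree.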